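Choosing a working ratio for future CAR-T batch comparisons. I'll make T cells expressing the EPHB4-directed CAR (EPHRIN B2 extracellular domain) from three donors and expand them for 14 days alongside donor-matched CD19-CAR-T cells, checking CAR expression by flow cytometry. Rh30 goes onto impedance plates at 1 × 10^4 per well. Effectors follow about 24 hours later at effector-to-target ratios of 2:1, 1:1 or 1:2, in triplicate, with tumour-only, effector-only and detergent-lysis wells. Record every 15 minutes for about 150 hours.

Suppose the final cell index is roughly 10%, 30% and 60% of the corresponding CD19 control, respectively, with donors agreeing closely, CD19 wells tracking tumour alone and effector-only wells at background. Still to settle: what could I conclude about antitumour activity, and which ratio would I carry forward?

Your CD19 comparison matches donor, expansion and effector number, and the controls show that alloreactivity and T-cell impedance are negligible. What it doesn't cancel is EPHRIN B2 engaging EPHB4 on Rh30. If that stimulated proliferation, it would make you underestimate killing, and with the index falling steadily to 10% as effectors increase, any stimulation is clearly outweighed. Eph signalling can also round cells up, but that is usually transient and is unlikely to explain a 90% loss several days later.

The control wells may also reach confluence while treated wells are still growing. That would shift the exact percentages without plausibly creating this dose response, and your traces will show any plateau.

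You could conclude that these cells have reproducible, dose-dependent antitumour activity against Rh30 in vitro, attributable to the EPHB4-directed CAR and most likely reflecting killing. I'd carry forward 1:1. At about 30% of control, it gives a strong effect with room to detect both better and worse batches: a twofold loss of potency should read roughly 60%, and a twofold gain roughly 10%. Keep the readout time and the way you count CAR-positive effectors the same across batches.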